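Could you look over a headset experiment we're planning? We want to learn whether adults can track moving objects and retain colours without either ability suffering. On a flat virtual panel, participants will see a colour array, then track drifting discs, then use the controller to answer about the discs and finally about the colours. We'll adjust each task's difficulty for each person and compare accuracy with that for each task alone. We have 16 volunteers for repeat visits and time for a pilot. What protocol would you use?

When people track during a colour retention interval and answer both tasks, memory declines but tracking often does not, even with matched difficulty. That can happen in a headset too, so steady tracking would be poor grounds for calling it independent. The main change is to give the tasks a common start, a common probe display and a single question.

Begin with individual calibration, one task at a time. Find a speed between 2 and 20 degrees per second, then a colour count between 3 and 7 while the discs move at that speed. For each task, run 50 trials across the range and 50 close to threshold, targeting 70% correct. Practice should lift that to about 75%.

On a grey panel, present the colours alongside ten black discs, five ringed in white, for about 1.2 seconds. Take away the rings and whiten the memory discs, which remain stationary for several seconds of tracking. Maintain gaps of at least 2.5 degrees.

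Freeze the display, then simultaneously ring one disc and bring back the colours. Make that disc a target on half the trials, and replace one colour on half. Only after both probes appear should you pick a question at random.

Run the same displays in single-task blocks, and gather about 250 responses per task and load from everyone. Use logistic regressions with task, load and their interaction. A cost is the log odds of being correct alone minus the log odds under dual load, where log odds are ln[p/(1−p)]. Examine each participant too, as a group mean can mask tracking losses.

Pilot both versions against their baselines, matching target number, exposure and the single question. If both reveal tracking costs, either will serve. If just one does, choose it, and stagger the concurrent version's cues before claiming shared storage. If neither does, exclude ceiling performance and add trials before concluding that the tasks are independent.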